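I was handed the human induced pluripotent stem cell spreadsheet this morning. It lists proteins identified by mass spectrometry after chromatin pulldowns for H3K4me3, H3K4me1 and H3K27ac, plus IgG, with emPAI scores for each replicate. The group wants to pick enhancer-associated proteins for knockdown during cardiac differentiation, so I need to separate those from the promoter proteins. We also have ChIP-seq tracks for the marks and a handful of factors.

What does a score actually tell me? It reflects the marks on every fragment a protein sits on, wherever its peak happens to be annotated. Proteins focused at active promoters should clearly favor H3K4me3. Polycomb, though, spreads around repressed promoters, where both marks can be similarly low. I should expect near ties, with SUZ12, EZH2, JARID2 and MTF2 slipping toward H3K4me1. If I just take the larger score, we could spend months knocking down supposed enhancer factors that really sit around silent promoters.

So my essential column is complex membership. Every PRC1 and PRC2 subunit gets marked unreliable, even a PRC1 subunit that lands on the promoter side. I can't take comfort from matching replicates or subunits, since they all sample the same chromatin.

For the arithmetic, I'll average emPAI over replicates, keep proteins at least fivefold above IgG, and provisionally call promoter where H3K4me3 is higher and enhancer where H3K4me1 is. The H3K4me3/H3K4me1 ratio goes alongside. Polycomb enhancer calls get the note "possibly around repressed promoters." Other near ties I'll label ambiguous, as they needn't mean binding to both elements.

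I can also rank activity roughly with emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)], restricting this to proteins with emPAI of about 0.1 or more. A low value with a near tie would fit repressed promoters without proving it.

Will any of this carry over to our cells? The pattern comes from one mouse embryonic stem cell line, so I have to check. Where we have ChIP-seq, I'll correlate each factor's binned signal with each mark and look at both marks over the whole bound region plus several kilobases of flank. The margins of the wrong calls will set my near-tie cutoff. Then I'll report promoter and enhancer accuracy separately, with and without Polycomb, before anyone orders knockdown reagents.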